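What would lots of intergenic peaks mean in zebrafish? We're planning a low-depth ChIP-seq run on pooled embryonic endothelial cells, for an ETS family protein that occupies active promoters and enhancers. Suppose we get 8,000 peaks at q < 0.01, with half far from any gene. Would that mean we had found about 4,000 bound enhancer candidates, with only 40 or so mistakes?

Your protein favors open chromatin, yet your count takes no account of whether those distant sites are open. The q-value can't promise so few mistakes. In shallow ETS1 data from human Jurkat cells, about one significant peak in four falls outside a primary T cell DNase map. Those peaks are almost always distal and usually fail ChIP-qPCR. Most are probably false calls that the FDR misses. In zebrafish, that is a risk to check.

Get an endothelial accessibility map from a similar stage, and divide your distal peaks by direct overlap of their strongest 250 bp. Look at both score distributions, then take roughly ten nonoverlapping peaks, from weak to strong, and ten overlapping partners of similar score. Matching tells you whether openness adds anything to peak strength. Assay them in two new ChIPs, requiring mean input-normalized qPCR enrichment at least twofold above the average of two negative loci.

Should outside sites often validate at any score, treat the map as annotation. Should both sets mostly fail, or both improve with score, recount at a stricter threshold. Should only open sites validate, count only the overlapping peaks.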